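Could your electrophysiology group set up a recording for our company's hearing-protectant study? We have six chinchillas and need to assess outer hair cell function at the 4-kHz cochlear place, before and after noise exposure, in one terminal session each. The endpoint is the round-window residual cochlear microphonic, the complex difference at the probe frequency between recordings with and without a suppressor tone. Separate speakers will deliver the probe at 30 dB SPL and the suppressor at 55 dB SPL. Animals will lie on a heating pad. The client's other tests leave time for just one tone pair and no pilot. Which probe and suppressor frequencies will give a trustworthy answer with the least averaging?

The two tones leave separate speakers, so distortion within a driver is unlikely to create a false residual. Linear electrical pickup of the probe is identical in both recordings and subtracts away. Inside the cochlea, the probe drives hair cells all along its path, but only currents altered by the suppressor survive subtraction. At 55 dB SPL, the suppressor acts mainly near and somewhat basal to its own place, so it belongs at 4 kHz.

A probe just beside 4 kHz would excite that region strongly. However, its travelling wave changes phase rapidly around the peak, and the round-window electrode sums the currents as vectors. Much of the local response can cancel before it is recorded. Damage could also disturb that cancellation, making the residual change unpredictably as hair cells are lost.

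A lower probe passes through the 4-kHz region on the long-wavelength part of its wave. Each cell responds less, but the cells act nearly in phase, so their suppressed currents add. After damage, the suppressor is amplified less and fewer working cells remain to be suppressed, both of which should reduce the residual. Unaffected currents from the extreme base drop out.

Lowering the probe too far introduces another source at the electrode. Phase-locked nerve activity is substantial below about 2 kHz, is itself suppressible, and would survive averaging. A probe near 2.3 kHz reduces that risk while remaining about 0.8 octave below the suppressor. Low-order distortion products miss this frequency, and the heating pad limits thermal drift between recordings.

Use a 2.3-kHz probe at 30 dB SPL with a 4-kHz suppressor at 55 dB SPL in all six animals. Interleave suppressed and unsuppressed presentations so that drift does not become a residual. Confidence is good that this pair reports on the 4-kHz region, and moderate that it needs the least averaging, since the best spacing is estimated from cochlear mechanics.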